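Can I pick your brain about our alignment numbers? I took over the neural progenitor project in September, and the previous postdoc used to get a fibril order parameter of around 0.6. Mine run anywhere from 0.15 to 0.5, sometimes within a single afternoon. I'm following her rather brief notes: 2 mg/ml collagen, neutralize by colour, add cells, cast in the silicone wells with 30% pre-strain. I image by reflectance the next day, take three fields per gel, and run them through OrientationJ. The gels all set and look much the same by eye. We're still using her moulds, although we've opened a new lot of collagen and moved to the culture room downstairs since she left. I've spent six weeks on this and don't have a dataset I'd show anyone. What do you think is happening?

I suspect your collagen is gelling at different rates from cast to cast, so you release the strain at a different stage each time. Neutralizing by colour leaves pH loosely controlled, and a mix that warms up starts forming fibrils before casting. The new lot or a warmer room could worsen this, but variation within an afternoon points to handling.

In order, I'd address these:

- Standardize gelation. Check the new lot's concentration, titrate a cell-free mix to pH 7.3 to 7.4, and use those volumes every time, with 10 to 20 mM HEPES. Keep everything on ice and cast within five minutes.
- Fix the release time. Release while the gel is partly liquid and short fibrils can still rotate into line. Too early, there are few to align, and too late, the network buckles and may harm the cells. Start with five minutes at room temperature, timing each well from loading, then release at a consistent speed and set for 30 minutes at 37°C.
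- Check strain transfer. Old moulds can slip or lose their grip on collagen. Measure strain between ink dots and look for detached gel edges. Replace slack moulds, and use plasma treatment or polydopamine if gels detach.
- Sample more consistently. Take six to nine fields at a fixed depth, away from walls, with identical OrientationJ settings. Keep the mould's orientation on the stage constant, since reflectance is direction sensitive.

First, rerun some of her raw images through your analysis. OrientationJ coherency and an order parameter calculated from angles are different measures, so her 0.6 may not be comparable. Also check your existing data: if fields within a gel vary as much as gels do, prioritize sampling. Buckled fibrils suggest late release, while random ones suggest early release.

Then spend an afternoon on cell-free gels in triplicate, comparing your current method, the fixed recipe cast immediately, the same mix after 20 minutes on the bench, and unstrained controls. The best hold depends on your lot and room, so try releasing the fixed recipe at 3, 5, 10 and 15 minutes and keep the earliest that aligns well. Record mould and casting order. If the fixed recipe and timing tighten the numbers, you have your answer, while low values that follow particular moulds implicate the silicone.

If results become consistent but stay low, try another collagen lot, checking that it matches her type. Pepsin-extracted collagen sets more slowly and weakly than acid-extracted.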